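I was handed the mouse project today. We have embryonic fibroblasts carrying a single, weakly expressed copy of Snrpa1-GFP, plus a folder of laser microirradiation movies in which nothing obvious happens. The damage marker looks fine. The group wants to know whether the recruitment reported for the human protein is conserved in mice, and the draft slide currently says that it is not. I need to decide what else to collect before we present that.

Before blaming the species, I need to ask how much of this protein could have moved. Below saturation, enrichment goes roughly as sites × affinity × free fraction. If nearly all of it is busy splicing, a perfectly conserved protein could give these movies. Even human SNRPA1 barely responds at low expression in U2OS cells.

First, I'll find out how strongly the reported human construct was expressed. I'll transfect our fibroblasts to reach about two to four times the stable signal, logging every nucleus's brightness before firing.

Second, I'll try freeing protein in the stable line. Separate dishes get vehicle, 50 μM DRB or 100 nM spliceostatin A. My instinct says that stopping transcription should only weaken a stripe, but release could uncover one. I'll pretreat for about an hour, as a whole day risks depleting RAD51 and other repair proteins. These first two comparisons matter most.

Third, I'll film from the moment of damage and compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)] after background subtraction. Undamaged regions will define a noise band around one. Above it I'll score recruitment, and below it exclusion. GFP alone must show no recruitment.

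Fourth, I'll put the conditions side by side. Stripes with extra protein and with each drug would suggest a supply limit. In that case, a bleached patch in an undamaged nucleus should refill faster after treatment. If mobility rises but any recruitment falls at comparable damage, I'll lean toward binding sites that need transcription.

Fifth, I'll test other U2 subunits individually before generalizing. Human SF3A3 leaves tracks, and does so more strongly with these drugs.

The availability idea comes from one recruited protein in one human cell type, so it is only a hypothesis for mice. Even if stripes appear, I can't claim that endogenous Snrpa1 normally accumulates. For now, the slide should say "unresolved."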